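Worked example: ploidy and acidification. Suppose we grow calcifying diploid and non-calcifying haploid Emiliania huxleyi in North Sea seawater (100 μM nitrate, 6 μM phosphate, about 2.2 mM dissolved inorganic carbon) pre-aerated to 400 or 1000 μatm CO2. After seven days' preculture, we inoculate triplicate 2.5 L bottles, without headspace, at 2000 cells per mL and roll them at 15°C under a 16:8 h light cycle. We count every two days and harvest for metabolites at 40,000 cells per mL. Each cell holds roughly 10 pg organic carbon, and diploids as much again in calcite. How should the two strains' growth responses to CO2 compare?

Let's first check whether the sealed bottles hold their treatments. We add 38,000 cells per mL at 10 pg each, which is 0.38 mg of organic carbon per litre, or about 32 µM. The haploid thus removes about 1.5% of the dissolved inorganic carbon, and the diploid, with its calcite, about 3%. At Redfield proportions we use roughly 5 µM nitrate out of 100 and 0.3 µM phosphate out of 6, so nothing runs out.

Do the strains shift the chemistry differently? Calcification removes about 63 µeq of alkalinity per litre, which largely offsets the diploid's CO2 drawdown. The haploid lacks that offset, so its pCO2 falls by roughly 15–20% by harvest, against nearer 5% for the diploid. Most of that occurs in the last doubling, and the treatments remain more than twofold apart throughout. This is too little drift to spoil the comparison, provided the precultures were also kept dilute.

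Next we check timing. A twentyfold increase is 4.3 doublings, or roughly three to five days at 0.6–1.0 per day. Counting every two days gives us few points, and a late harvest could overshoot severalfold. We should count at the same point in the light cycle and add a count as we approach the target.

We can therefore read the growth responses as physiological. We expect both strains to grow exponentially at both CO2 levels, with little change or a modest slowing at 1000 µatm, roughly 10% or less, because carbon supply is already near saturation for growth at 400. The diploid may be slightly more sensitive, since calcification produces protons that are harder to export at lower pH, but a large ploidy difference is unlikely. We compare each strain's high-to-low CO2 growth-rate ratio and confirm the chemistry at harvest. Similar division rates could still accompany less calcite or more organic carbon per diploid cell.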